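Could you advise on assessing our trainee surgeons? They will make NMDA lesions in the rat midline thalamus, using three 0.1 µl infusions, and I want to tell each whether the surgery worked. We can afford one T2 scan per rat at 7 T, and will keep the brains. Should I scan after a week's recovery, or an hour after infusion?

You're relying on a sign of injury that fades. With any such sign, a late look can confuse a response that has passed with one that never happened.

Here the sign is oedema, which can be faint by a week, so you might fail a competent trainee. At one hour it can already be sharply outlined and at its largest, whereas vehicle and failed infusions leave very little.

Choose one hour. Not every lab finds the same, so first check a pass mark against histology, including vehicle controls. Give only a pass or fail from the bright volume, because it averages about five times the final damage. To grade lesion size, trace the neuron-free zone on NeuN sections at two weeks. Low-power cresyl violet can show only half of it, and less if the rats are kept for months.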